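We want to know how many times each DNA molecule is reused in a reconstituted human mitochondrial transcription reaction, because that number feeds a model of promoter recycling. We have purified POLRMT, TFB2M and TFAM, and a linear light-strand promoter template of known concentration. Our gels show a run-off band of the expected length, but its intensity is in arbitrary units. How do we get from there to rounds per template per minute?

Counting rounds requires counting RNA molecules. A transcript started from a 5′-labeled primer carries exactly one label, whatever its length. Its share of the lane's signal therefore equals its share of the primer, provided unextended primer stays on the gel:

Run-off concentration = total primer concentration × run-off counts ÷ total lane counts.

Divide by template concentration and by time, sampling in the linear phase with primer saturating and in excess over product. The result is an average over all templates.

Only primed RNA enters this equation, so poor priming would masquerade as slow recycling. This promoter's transcript starts with three identical bases. A dinucleotide slips on them, or adds the +4 nucleotide prematurely and becomes a dead end. The +2 to +4 trimer looks better anchored, but it is that same dead-end product and primes poorly.

Use the 5′-phosphorylated RNA trinucleotide matching +1 to +3. Although it is a homopolymer, it extends efficiently and specifically to full length. How much the other primers undercount is not established, so compare them side by side if you need that figure.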